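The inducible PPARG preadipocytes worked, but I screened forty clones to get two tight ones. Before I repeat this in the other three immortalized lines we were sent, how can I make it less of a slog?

I'd enrich for tight, inducible cells by sorting, then work with pools. Use an all-in-one Tet-On 3G lentiviral or piggyBac vector with a fluorescent reporter linked to PPARG by 2A or IRES. Keep copy number low, aiming for under 30% transduction with virus, since extra copies add leak.

Before building anything, find out how each line was immortalized. The hTERT or SV40 T vectors often bring puro, neo or hygro resistance with them, so pick a marker that is free in all three and run a kill curve on each parental line. Confirm that each still differentiates, too. If any was immortalized with a Tet-Off system and still expresses its activator, tTA, use an unrelated switch such as cumate in that line, because tTA would drive PPARG without dox.

After selection in tetracycline-free serum, give about 24 hours of dox at 100 to 500 ng/mL and sort the moderately positive cells. Grow them without dox for seven to ten days, then collect those that have gone fully dark. Keep the pulse short, the cells subconfluent and rosiglitazone out of the medium, because PPARG can push your best responders to differentiate and stop dividing. Validate each pool with a dox titration, a PPARG blot and FABP4 qPCR, comparing uninduced cells with parentals to catch functional leak.

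Your thirty-eight rejects tell you where to concentrate. If most leaked, favor lower copy number and a stricter dark gate. If most never induced, suspect weak selection or silencing, and drive rtTA from EF1α or CAG rather than CMV.

If you need clones, deposit single cells at the second sort and start with a dozen per line, keeping two or three because adipogenic capacity varies between clones. Without a sorter, keep your current construct and screen replica 96-well plates with and without dox by PPARG immunofluorescence, expanding only the winners. Safe harbor targeting pays off mainly if you'll put many constructs into these lines. Whichever route you take, pilot it in one line with a tight clone as your benchmark.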